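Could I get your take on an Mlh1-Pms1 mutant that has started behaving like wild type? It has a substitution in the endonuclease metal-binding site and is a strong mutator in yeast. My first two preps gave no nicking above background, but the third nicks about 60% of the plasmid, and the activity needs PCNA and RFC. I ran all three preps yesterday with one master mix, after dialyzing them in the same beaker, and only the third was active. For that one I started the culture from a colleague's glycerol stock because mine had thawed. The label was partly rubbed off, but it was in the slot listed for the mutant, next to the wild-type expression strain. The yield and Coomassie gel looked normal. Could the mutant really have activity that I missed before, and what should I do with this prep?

Your third prep is most likely wild-type protein, or a mixture containing it. It came from a poorly labeled tube stored beside the wild type, and the two proteins would give the same yield and gel. The PCNA and RFC dependence points to real Mlh1-Pms1 activity, while the shared master mix and dialysis make it unlikely that the assay missed anything in the first two.

Label the prep as unverified, keep it frozen, and leave it out of your mutant data. Then I would do the following:

1. Sequence the Pms1 expression plasmid from that glycerol stock and, ideally, any saved pellet from the third prep. If you express in yeast, use one vector-specific primer so that you don't amplify chromosomal PMS1. Sequence the bulk sample to look for mixed peaks, plus five or six colonies. Finding the wild-type codon gives you your answer in a day or two.
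2. If you find only mutant, send the protein for mass spectrometry and ask for both versions of the peptide spanning the substitution. Wild type could have carried over on a shared column or, less likely, come from the yeast host. Fresh resin fixes the first, and a pms1 deletion host fixes the second.
3. Whatever the result, retransform with sequence-verified mutant plasmid and purify from a single colony on fresh resin. Assay it beside known wild type at about 10, 30 and 100 nM, with a control lacking Mlh1-Pms1.

I would only believe in residual activity if that clean prep also nicks. In that case, check whether the first two were damaged by testing their ATPase activity or their recruitment by Msh2-Msh6. Otherwise, your original result stands and fits the mutator phenotype.

Tell your colleague now, before anyone else grows from that tube. Your own stock is probably still usable, too, since cells usually survive a thaw in glycerol, so streak it on selective medium if you kept it.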